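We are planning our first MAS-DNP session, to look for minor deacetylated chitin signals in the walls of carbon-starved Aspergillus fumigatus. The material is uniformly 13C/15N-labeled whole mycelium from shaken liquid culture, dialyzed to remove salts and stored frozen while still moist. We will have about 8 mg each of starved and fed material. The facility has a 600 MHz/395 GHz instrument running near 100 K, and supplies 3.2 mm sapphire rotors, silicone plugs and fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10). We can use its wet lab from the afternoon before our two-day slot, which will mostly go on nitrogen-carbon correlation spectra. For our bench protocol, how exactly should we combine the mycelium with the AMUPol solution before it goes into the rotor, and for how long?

The targets are weak signals in nitrogen-carbon spectra from only 8 mg of material, so enhancement needs to be good and comparable in both rotors. AMUPol must get close to the wall polymers, remain a biradical and freeze in a glassy matrix. Shaken cultures tend to form tangled pellets, which a viscous glycerol solution wets slowly.

The free afternoon makes an overnight soak tempting. However, hyphal walls are thin and porous, and proton spin diffusion carries polarization beyond the radical itself. Once the clumps are opened, minutes should be enough. Gentle hand grinding should achieve that without changing chitin acetylation.

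Starved and fed mycelia differ in more than their walls. Fed hyphae probably retain more cytoplasm and reducing capacity, while starved ones may be partly emptied. Dialysis removes accessible small reductants, but neither it nor freezing guarantees inert cells. A long soak therefore risks destroying radical unequally for little gain. Starved walls might also contain more pigment, affecting relaxation, but soaking would not cure that, and comparing each amine signal with chitin in the same spectrum should largely compensate.

Retained water could differ too, diluting the glycerol and encouraging ice. Blotting and a severalfold excess of solution should handle this, without the structural risk of freeze-drying. Salt has already been removed, and nothing here calls for changing the supplied formulation.

I would prepare each sample just before its run. Thaw it on ice, blot it, and place the 8 mg in a small chilled mortar with 50 microliters of the AMUPol solution. Grind gently for ten minutes to an evenly wet paste, then spin the solids into the sapphire rotor, remove free liquid and fit the silicone plug. Freeze it in the probe about 30 minutes after first contact, using identical timing for both samples and no overnight incubation. Before starting each long acquisition, compare carbon spectra with microwaves on and off to confirm useful carbohydrate enhancement, roughly twentyfold or better. I am fairly confident that this brief treatment will polarize the walls well, though less sure that the deacetylated units will be abundant enough to detect.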